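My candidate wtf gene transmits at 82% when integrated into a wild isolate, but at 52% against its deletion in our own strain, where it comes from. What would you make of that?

My best bet is that your own strain carries a suppressor, probably another wtf gene making a compatible antidote. Both parents would have it, so spores inheriting the deletion would still be protected.

The quickest test is to integrate the same construct at the same site in your deletion strain and cross it to the deletion, alongside an empty-vector control.

- Transmission near 50% supports suppression. Sequence the closest wtf paralogues, especially antidote-only ones, in both actual parents, since gene conversion can create a suppressor absent from the reference. Similarity only suggests candidates, so delete those with the most driver-like C-termini and repeat counts from both parents, or test each against the driver in the wild isolate. Failing that, map the suppressor.
- Restored drive suggests that the native copy is poorly expressed or the construct overexpressed. Compare meiotic poison transcript levels and check for tandem integration.

First confirm the deletion with locus-specific PCR, since wtf paralogues are easily mistargeted.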